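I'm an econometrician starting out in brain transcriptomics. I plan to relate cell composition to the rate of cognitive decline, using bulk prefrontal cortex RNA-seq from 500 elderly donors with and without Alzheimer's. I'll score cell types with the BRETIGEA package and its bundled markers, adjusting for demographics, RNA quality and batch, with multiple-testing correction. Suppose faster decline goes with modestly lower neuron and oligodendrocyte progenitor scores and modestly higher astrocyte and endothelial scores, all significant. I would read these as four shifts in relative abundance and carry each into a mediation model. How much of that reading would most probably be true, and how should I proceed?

How does tissue become a score? RNA from all cells is pooled. BRETIGEA then takes each marker list and, by default, extracts its leading component. That keeps the strongest shared variation, whichever cells produced it. Demographics, RNA quality and batch are covered, and 500 donors with correction make chance a smaller worry. But none of that validates the labels.

Whose RNA dominates each list? Neurons and astrocytes contribute plenty and have distinctive markers. I expect their scores to track them reasonably well. Endothelial cells are scarcer, but their markers differ sharply from those of neural cells. That score probably carries a real vascular signal.

What about oligodendrocyte progenitors? They supply only a small share of the RNA. Many genes enriched in them are also expressed by neurons, astrocytes or mature oligodendrocytes. A gene can be tenfold enriched in progenitors and still come mostly from neurons if neurons supply thirty times more RNA. The leading component can then follow neurons and discard the few specific markers. A lower progenitor score could simply be the neuronal decline counted twice. In a mediation model, that is a proxy with systematic error, and a larger sample will not cure it.

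Are the other three pure counts? No. Neurons can lose transcripts, and reactive astrocytes can gain them. Neuronal loss also raises everyone else's share. Still, all three directions are biologically plausible as relative shifts.

So I expect about three of the four readings to hold in direction. The progenitor decline is, I think, more likely than not a misleading label. Carry the neuron, astrocyte and endothelial scores forward jointly as composition proxies. Leave progenitors out unless the association survives rescoring with markers that human cortical single nucleus data show come mainly from those cells.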